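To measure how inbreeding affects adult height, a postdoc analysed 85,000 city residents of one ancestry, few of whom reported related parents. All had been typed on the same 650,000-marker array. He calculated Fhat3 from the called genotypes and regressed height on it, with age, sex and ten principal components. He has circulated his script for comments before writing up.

Inbreeding depression appears to stem mostly from rare recessives, which long homozygous runs capture and chance homozygosity at common SNPs does not. That chance component shrinks the Fhat3 slope to roughly var(F_ROH)/var(Fhat3) of the run-based slope, especially among outbred people like these.

He should call runs over 1.5 Mb from unpruned genotypes with PLINK's `--homozyg`, divide each resident's total kilobases by 3,000,000 to get F_ROH, and substitute that in his regression. Published comparisons disagree, so he should also fit the two together and verify that F_ROH carries the effect.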